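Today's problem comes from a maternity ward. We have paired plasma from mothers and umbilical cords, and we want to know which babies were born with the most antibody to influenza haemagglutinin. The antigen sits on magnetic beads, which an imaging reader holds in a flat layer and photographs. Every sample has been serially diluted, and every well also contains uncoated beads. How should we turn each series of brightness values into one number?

Many of you would fit a sigmoid and report the EC50. But draw one baby's curve, and then draw it again a hundred times lower. Both reach half their own maximum at the same dilution, so EC50 calls the babies identical. On beads, plasma samples really can level off orders of magnitude apart, and a flat top can still tell you about antibody level.

So begin by overlaying the curves without normalising them. If the heights differ widely, keep that information. Subtract the uncoated-bead signal and take the area under signal versus log dilution, using identical limits for everyone. Alternatively, take log(coated signal / uncoated signal) at one reproducible dilution near the top, trying 1/100 first.

When is EC50 reasonable? It works when curves share a plateau and mainly slide sideways.

The evidence here comes from one assay format, and the reason for the unequal heights is unsettled. On our imager, therefore, we would check each readout's Spearman correlation with an independent quantitative assay. Good agreement lets us rank the babies, although twice the signal need not mean twice the antibody.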